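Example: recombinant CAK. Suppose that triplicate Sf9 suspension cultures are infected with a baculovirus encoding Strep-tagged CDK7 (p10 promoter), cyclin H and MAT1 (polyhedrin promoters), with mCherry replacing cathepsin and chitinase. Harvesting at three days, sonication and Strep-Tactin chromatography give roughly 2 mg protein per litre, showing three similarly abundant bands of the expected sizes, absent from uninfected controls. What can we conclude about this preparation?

Let's draw the complex with the tag on CDK7 alone. Cyclin H and MAT1 have no reason to stay on Strep-Tactin unless they are bound to it, so recovering all three in similar amounts is evidence of assembly as well as expression.

Now suppose we later found that the preparation wasn't CAK. What could our control have missed? Uninfected cells lack viral and infection-induced proteins, so one of those could pose as a subunit, particularly as all three subunits run fairly close together, at around 35–40 kDa. But an impostor would have to survive a selective purification, match the expected size and be as abundant as CDK7. We'd also need the real partner to be missing, even though these three readily form a stable complex. That is an unlikely combination, and mass spectrometry of the bands would settle it if needed.

We might also ask whether making mCherry takes transcription and translation capacity away from the complex. It could cost us some yield, and we have no reporter-free virus for comparison. But our 2 mg per litre was measured with that cost already paid. To change our reading, the competition would have to leave a subunit in short supply, and the balanced bands argue against that. At about 27 kDa and without a tag, mCherry is also a poor candidate for any of our bands. Meanwhile, removing the viral cathepsin should help keep the subunits intact.

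We can conclude that the virus produces soluble CDK7, cyclin H and MAT1 that co-purify as the expected CAK complex, at roughly 2 mg per litre and with a composition consistent with 1:1:1. Staining gives only approximate stoichiometry, and we haven't yet measured activity or activation-loop phosphorylation. The expression and purification have worked, and a kinase assay on CDK2 or an RNA polymerase II CTD peptide is the natural next step before functional use.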